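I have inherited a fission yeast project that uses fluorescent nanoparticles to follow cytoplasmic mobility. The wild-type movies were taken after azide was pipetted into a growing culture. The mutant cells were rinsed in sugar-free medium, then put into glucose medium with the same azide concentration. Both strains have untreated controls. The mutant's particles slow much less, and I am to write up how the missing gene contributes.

I cannot credit the gene yet, because strain and delivery changed together. In budding yeast, a sugar-free wash beforehand roughly halves the slowing from azide, possibly because the cytosol acidifies less. Equal doses therefore need not be equal treatments. That evidence is narrow, so I must check it in fission yeast. I will split each strain between direct addition and washing first, matching dose, timing and medium pH, and include untreated and washed-then-refed controls. I will measure cytosolic pH with calibrated pHluorin and compare 1 − K(treated)/K(untreated), where K is the diffusion coefficient, between strains within each protocol.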